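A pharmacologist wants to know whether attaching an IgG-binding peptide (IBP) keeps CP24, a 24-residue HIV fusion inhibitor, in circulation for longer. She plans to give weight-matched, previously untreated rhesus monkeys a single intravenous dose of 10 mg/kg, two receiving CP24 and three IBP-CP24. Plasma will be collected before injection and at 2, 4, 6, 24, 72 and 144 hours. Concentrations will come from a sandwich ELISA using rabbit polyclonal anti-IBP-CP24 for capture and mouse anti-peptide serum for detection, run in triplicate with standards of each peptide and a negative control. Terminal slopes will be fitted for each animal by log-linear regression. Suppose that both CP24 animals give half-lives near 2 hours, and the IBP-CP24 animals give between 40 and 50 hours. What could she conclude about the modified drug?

An ELISA measures immunoreactive peptide, so it could miss drug masked by IgG or count inactive fragments. Could either create a twentyfold difference? Plasma IgG is abundant and steady, so masking should hide a roughly constant fraction during the terminal phase, lowering concentrations without changing the slope. Fragments must retain two antibody sites to register, and any that lost IBP would be quickly filtered by the kidneys. To erase the advantage, nearly all the drug would have to be inactivated within hours while keeping both sites and its IgG binding. Some clipping could shift the estimate, but that extreme is unlikely.

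The sampling also suits the longer half-life, since 144 hours covers about three half-lives. The CP24 estimate rests mainly on the first three samples, but its uncertainty is small beside the gap between groups.

She can conclude that IBP greatly prolongs CP24's circulation in rhesus monkeys, extending the measured terminal half-life roughly 20- to 25-fold. With five animals, the exact factor is approximate, but the extension is clear.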